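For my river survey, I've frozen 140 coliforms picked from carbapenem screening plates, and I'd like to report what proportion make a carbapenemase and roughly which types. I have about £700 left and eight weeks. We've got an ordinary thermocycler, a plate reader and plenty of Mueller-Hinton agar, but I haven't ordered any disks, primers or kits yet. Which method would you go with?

I'd screen all 140 with the modified carbapenem inactivation method (mCIM), then type the positives by conventional PCR. That should fit £700 if you have gel equipment, and it detects activity even from enzymes your primers miss.

1. In week one, order about 250 meropenem 10 µg disks, tryptic soy broth, master mix and published multiplex primers for KPC, NDM, OXA-48-like, VIM and IMP, such as those of Poirel and colleagues (2011). Allow another 250 disks for revival and susceptibility checks. Ask a hospital or university lab now for E. coli ATCC 25922, a known producer and control DNA for each gene, as these may take longest.
2. In week two, revive the isolates beside a meropenem disk, check purity and do an oxidase test from nonselective agar. River Aeromonas can pass for coliforms and often have their own carbapenemase, so exclude oxidase positives.
3. In weeks three and four, run the mCIM with controls. Suspend a 1 µL loopful in 2 mL broth, add a disk and incubate for four hours at 35°C. Transfer the disk to Mueller-Hinton agar freshly swabbed with 0.5 McFarland ATCC 25922 and read after 18 to 24 hours. Zones of 6 to 15 mm are positive, as are 16 to 18 mm with pinpoint colonies. Clear zones of 19 mm or more are negative, and anything else needs repeating.
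4. In weeks five and six, run PCR on boiled lysates of positive and indeterminate isolates, confirming bands with single primer pairs. That leaves two weeks for repeats.

Report mCIM positives without a band separately as unconfirmed, or add GES and IMI primers, since both occur in rivers. Check their meropenem susceptibility too, because the mCIM's heavy inoculum occasionally lets a weak chromosomal β-lactamase exhaust the disk. Susceptibility suggests a false positive, but true producers can test susceptible, so settling it may take sequencing.

If PCR proves too costly, adding the EDTA version (eCIM) cheaply separates metallo-enzymes from serine types, though it can miss the former in double producers. It may also overcall them in susceptible isolates, possibly because EDTA suppresses the cells, so label those types presumptive.

Give your result as the proportion of coliforms recovered on selective plates, since it won't represent all coliforms in the river.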